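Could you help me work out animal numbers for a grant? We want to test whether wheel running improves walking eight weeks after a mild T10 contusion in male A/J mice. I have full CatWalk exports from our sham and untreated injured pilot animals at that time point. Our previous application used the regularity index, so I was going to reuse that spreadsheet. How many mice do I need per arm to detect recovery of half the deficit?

A quick calculation would size your experiment around a deficit that regularity may never show. A/J mice score roughly 50% without injury, and their print positions are already abnormal. Base your numbers on girdle support, the percentage of analyzed time on only both forepaws or only both hindpaws, with four-paw support secondary. Evidence for this choice is limited, so first confirm that it separates your pilot groups, allowing for speed. For 80% power at two-sided α = 0.05, each arm needs about 16 × (SD/difference)² mice. Use the between-mouse SD and half the sham–injured gap.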